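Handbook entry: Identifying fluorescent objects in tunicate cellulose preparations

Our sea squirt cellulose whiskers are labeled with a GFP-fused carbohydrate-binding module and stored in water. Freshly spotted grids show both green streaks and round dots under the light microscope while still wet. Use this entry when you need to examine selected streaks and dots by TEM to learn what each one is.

The grid is wet for one image and dry for the next. Evaporation can move and clump the whiskers in between, while drying beforehand dims GFP, so anchor them first.

1. Combine equal masses of 0.002 mg/mL labeled whiskers and 2% gelatin. The resulting 1% gelatin holds them apart and preserves fluorescence without hiding them in TEM.
2. Warm to 45 °C for 15 minutes so the gelatin mixes evenly, then cool to room temperature.
3. Settle 5 µL on a Formvar/carbon finder grid for 2 minutes. Blot well, because thick films reduce contrast.
4. Photograph the fluorescence promptly, while it is bright, and note landmarks for relocation.
5. Let the grid dry and proceed to TEM unwashed and unstained, since liquid could release the whiskers.
6. Verify each identification by its neighbors. The method has had little testing, and only on bacterial cellulose.
7. Check background on gelatin alone, and take sizes from a negatively stained, gelatin-free grid, because lengths may read high in gelatin.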